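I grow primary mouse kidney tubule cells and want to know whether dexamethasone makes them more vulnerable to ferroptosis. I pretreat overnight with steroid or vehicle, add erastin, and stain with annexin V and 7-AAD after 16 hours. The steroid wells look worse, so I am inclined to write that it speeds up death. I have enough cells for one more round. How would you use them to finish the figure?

Death curves with and without dexamethasone can cross, so your early deficit may become protection by 24 hours. The steroid depletes glutathione, but receptor-driven ferritin induction and reduced labile iron apparently win out later. Use your cells to sample from first deaths until most controls die, holding pretreatment fixed. At each time, divide steroid viability by vehicle viability, both under erastin. Claim reversal only if this ratio passes from below 1 to above 1, with a treatment-by-time interaction. Measure glutathione, ferritin and labile iron early and late. The evidence comes from one human line, so mouse cells may differ.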